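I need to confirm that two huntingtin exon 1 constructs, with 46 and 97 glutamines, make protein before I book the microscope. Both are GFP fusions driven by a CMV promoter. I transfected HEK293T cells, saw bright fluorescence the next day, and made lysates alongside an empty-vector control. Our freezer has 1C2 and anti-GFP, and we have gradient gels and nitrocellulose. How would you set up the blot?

The usual first choice is 1C2, and it suits your experiment. It can miss short mutant huntingtin in direct blots of knock-in brain, where expression is low and mEM48 is preferable, although laboratories differ on this. Your CMV-driven fusions are overexpressed, so that concern does not apply.

Load equal amounts of each lysate, transfer as normal, and probe with 1C2. Check the assignment with anti-GFP on duplicate lanes. Both antibodies should recognize the same fusion bands, absent from the empty-vector lane, with 97Q migrating more slowly than 46Q.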